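A cleavage-resistant mouse is built to reveal what happens when one protein can no longer be cut. Yet replacing both basic residues at the cut site can leave the protein abundant, correctly located and properly paired, while the animal resembles one lacking it altogether. Possibly the structure is damaged, or necessary cutting is blocked too thoroughly. Inspecting where a component sits tests only some of the requirements for success, and failures in the rest go uncounted.

Consider a worked case.

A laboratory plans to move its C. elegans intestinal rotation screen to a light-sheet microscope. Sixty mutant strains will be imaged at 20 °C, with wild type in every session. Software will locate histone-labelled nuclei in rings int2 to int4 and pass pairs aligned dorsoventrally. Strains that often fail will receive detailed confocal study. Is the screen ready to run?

This plan also accepts a well-placed component as proof that the whole has worked. The nucleus corresponds to the correctly located protein, and rotation to the animal's health. The mechanisms are unrelated, but nuclei are known to lie dorsal and ventral in cells that remain left and right. Better optics cannot change that, and severely defective strains could pass as nearly normal. Unlike a sick mouse, a discarded strain will never announce the mistake, so the primary screen itself must change.

Use contrasting intestinal and general membrane reporters, and reslice each ring transversely at about 395–440 minutes. Require both cell boundaries to have travelled the same way from the midlines, leaving a dorsal and a ventral cell. Track left/right identity from before rotation to distinguish reversals. Before screening, confirm that the new instrument detects nearly universal int3 and int4 failure in unc-6 embryos.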